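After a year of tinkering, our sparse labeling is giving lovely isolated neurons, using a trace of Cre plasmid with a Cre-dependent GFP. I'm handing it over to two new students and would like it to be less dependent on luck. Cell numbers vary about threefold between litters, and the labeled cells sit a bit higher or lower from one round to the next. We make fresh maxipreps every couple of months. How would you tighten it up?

I'd standardize the Cre dose and embryo age first, since they most likely explain cell number and position, respectively.

1. Make one large, endotoxin-free batch of premixed DNA and freeze single-use aliquots. Dilute Cre serially, pipetting at least 2 µl each time, because small errors matter at trace doses.
2. Test each replacement batch against the old within one litter, since preps differ in potency. Run each plasmid uncut on a gel too. Relaxed DNA may penetrate less far from the ventricle than supercoiled, labeling fewer, more superficial neurons. That link is uncertain, so log depth by batch.
3. Restrict mating to two to four hours and operate at a fixed interval afterward. Half a day can shift laminar position.
4. Fix injection volume, electrode size, angle and pulse settings, and log the delivered current.
5. Include a constitutive red marker, similar in size to the Cre plasmid, to distinguish poor electroporation from low Cre.

Have both students match your results on two or three litters before starting experiments.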